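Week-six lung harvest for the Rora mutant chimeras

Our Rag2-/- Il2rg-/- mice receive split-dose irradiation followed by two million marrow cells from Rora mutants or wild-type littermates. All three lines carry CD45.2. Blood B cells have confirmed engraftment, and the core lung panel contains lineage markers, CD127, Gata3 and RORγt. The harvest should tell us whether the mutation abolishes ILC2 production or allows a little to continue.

1. Harvest irradiated, ungrafted cagemates too. This strain can keep some Lineage- CD127+ Gata3-high lung cells, enough to make a total block look leaky. Other labs see them inconsistently, so measure them here.
2. Add ST2 and CD25 antibodies, since those leftover cells carry neither marker.
3. Count Gata3-high RORγt- ILCs only when both markers are present. To show specificity, ungrafted lungs should yield almost none and wild-type chimeras many.
4. Report continued production only if mutants clearly surpass ungrafted mice. Genotype sorted marker-negative cells before attributing them, because either animal could be their source.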